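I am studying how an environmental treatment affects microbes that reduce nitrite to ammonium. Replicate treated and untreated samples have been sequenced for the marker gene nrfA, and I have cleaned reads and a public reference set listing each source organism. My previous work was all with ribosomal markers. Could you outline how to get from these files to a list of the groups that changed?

Most people would first train a classifier on the source organisms' lineages. That often yields only "Bacteria," since related nrfA sequences occur in unrelated hosts and divide the vote. Instead, determine each reference's clade from a protein tree, never from its organism's name. Write that clade before every rank, as in `CladeX_Bacteria;CladeX_Phylum;CladeX_Class;`, continuing to genus. Classify your OTUs against this version and give each its clade and lowest supported taxon. Extra names are not necessarily correct, so test held-out references. Choose OptiClust over greedy clustering, which can lump distinct sequences and conceal changes.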